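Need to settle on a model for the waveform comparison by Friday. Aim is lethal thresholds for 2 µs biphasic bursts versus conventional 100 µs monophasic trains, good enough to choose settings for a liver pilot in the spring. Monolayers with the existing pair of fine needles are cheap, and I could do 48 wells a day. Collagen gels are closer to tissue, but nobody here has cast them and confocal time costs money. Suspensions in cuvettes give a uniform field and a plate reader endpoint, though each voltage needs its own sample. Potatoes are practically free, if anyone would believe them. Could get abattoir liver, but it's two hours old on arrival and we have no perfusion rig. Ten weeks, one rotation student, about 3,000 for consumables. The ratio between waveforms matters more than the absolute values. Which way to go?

Use the monolayers. Each well spans a range of fields and yields a threshold, and the waveform ratio should transfer to tissue better than the absolute values.

1. In weeks 1 to 3, build a depth stop and check both waveforms on an oscilloscope. The 100 µs trains can coat a fine cathode with bubbles, distorting the field and your ratio. This varies between setups, so watch your strongest train. If it bubbles, try a 1.2 mm cathode and 0.5 mm anode for both waveforms, and recheck. Model the field from measured needle dimensions. Using a liver line such as Huh7, find voltages that put lesion edges well clear of the needles. At about 2 mm spacing, start near 300 V monophasic and 600 V biphasic.
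2. In weeks 4 to 7, compare 80 pulses with 80 bursts at 1 Hz, each with 100 µs on-time. Randomize both within plates, with six wells each on at least four days. Stain at 3 hours with calcein and propidium iodide and find the field contour matching the lesion edge beside the anode. Check separate plates at 24 hours for delayed death, remembering that detachment and regrowth can shrink lesions by then and inflate thresholds.
3. In weeks 8 to 10, repeat at a second voltage. A shifting threshold suggests heating, electrolysis or model error.

Switch to cuvettes if detachment spoils the edges. Gels are worthwhile later if you need better absolute values. Skip potatoes and unperfused liver, since neither reliably reports mammalian cell death.

For the pilot, bracket your predicted voltage by about 20%, because tissue conductivity changes differently under the two waveforms.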